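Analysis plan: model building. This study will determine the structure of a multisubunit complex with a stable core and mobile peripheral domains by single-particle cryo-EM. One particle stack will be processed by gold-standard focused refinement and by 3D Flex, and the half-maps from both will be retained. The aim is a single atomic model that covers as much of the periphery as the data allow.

The unmasked half-map FSC will determine the refinement target. A tightly masked curve is insufficient because the shared deformation model can correlate noise between halves, and masking can conceal that noise in the solvent.

For each reconstruction, we will correlate unfiltered half-maps out to Nyquist, with no mask and with an identical tight mask. We will also compare local resolution and density by region.

If the unmasked 3D Flex curve settles near zero and density improves, we will refine against that map to its local resolution, recognizing that bias is not excluded.

If that curve alone shows a high-frequency plateau, bump or rise, we will disregard detail at or beyond the onset. The flexible map will serve only for mobile domains resolved clearly more coarsely, after low-pass filtering to their local resolution. Known structures will be fitted with distance restraints and no side-chain interpretation. The complete model will then be refined against the focused map with reference restraints and validated there by model-map FSC.

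An anomaly in both reconstructions will prompt a search for shared causes, including duplicates. We will report all curves and each region's supporting map.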